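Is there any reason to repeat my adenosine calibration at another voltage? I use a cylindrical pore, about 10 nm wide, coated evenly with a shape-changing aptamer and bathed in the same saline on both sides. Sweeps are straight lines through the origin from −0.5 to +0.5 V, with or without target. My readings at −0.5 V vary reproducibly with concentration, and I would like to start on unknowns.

Straight sweeps arise when a pore conducts equally in both directions, so binding changes one slope and gives the same fractional response at either polarity.

Polarity matters in rectifying pores, such as charged cones. There, changes in the aptamer layer's charge density and ion permeability tend to cancel on the high-current branch and add on the low-current one. Your pore does not rectify, so that concern does not apply.

Keep −0.5 V. Calculate I/I_blank − 1 for standards and unknowns, and interpolate within the responsive range of your existing calibration.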